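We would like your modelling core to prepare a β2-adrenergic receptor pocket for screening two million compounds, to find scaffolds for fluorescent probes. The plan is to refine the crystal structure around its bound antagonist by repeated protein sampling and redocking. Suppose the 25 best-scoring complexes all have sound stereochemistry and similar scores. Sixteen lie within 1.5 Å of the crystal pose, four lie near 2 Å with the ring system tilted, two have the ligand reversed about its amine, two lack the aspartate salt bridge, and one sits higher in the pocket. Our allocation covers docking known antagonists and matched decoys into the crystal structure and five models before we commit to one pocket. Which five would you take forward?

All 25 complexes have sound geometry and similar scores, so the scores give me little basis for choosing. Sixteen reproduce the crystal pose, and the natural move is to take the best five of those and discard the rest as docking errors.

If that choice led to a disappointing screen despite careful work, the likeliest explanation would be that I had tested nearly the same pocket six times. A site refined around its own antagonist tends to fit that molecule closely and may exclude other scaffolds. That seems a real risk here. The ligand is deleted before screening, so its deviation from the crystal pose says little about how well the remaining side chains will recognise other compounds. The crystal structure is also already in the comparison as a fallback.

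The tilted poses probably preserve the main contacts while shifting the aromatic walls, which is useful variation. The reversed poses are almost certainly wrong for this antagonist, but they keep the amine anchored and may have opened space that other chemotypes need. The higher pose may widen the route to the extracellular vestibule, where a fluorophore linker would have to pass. Should the two without the salt bridge be treated any differently? Most antagonists need that contact, but its absence describes where one ligand ended up, and that ligand is about to be deleted. Asp113 remains in the site, where a newly docked amine may reach it perfectly well. Rejecting these two would again be judging an empty pocket by its former occupant.

The aspartate could have turned away, just as any of the odd poses could have left a poor cavity. I cannot tell that from the pose descriptions, and the antagonists and decoys will expose it at the cost of one slot. That slot is likely to teach me more than a second near-native model would, given that the crystal is already included.

I would take one model from each group, using score only to choose within it: near-native, tilted, reversed, lacking the salt bridge, and sitting higher. All would compete equally with the crystal on early enrichment, and I would check that the winner's lead does not come from a single chemical family. I am fairly confident this is the best spread for the allocation, while the identity of the best pocket remains open until it is measured.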